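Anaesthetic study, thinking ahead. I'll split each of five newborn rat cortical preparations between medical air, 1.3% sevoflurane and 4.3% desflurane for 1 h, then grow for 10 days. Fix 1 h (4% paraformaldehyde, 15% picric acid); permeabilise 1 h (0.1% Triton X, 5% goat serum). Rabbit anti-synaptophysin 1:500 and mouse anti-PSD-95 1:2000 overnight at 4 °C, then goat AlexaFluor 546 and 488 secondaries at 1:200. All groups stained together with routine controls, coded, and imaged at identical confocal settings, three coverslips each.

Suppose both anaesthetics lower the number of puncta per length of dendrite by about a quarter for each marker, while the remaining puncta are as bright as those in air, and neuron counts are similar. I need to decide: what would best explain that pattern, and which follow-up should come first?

I'll follow the proteins from synthesis to the count. They are made, transported, clustered, fixed, labelled and finally divided by dendrite length. Exposure comes before most synapses form, so the count mainly reflects ten days of subsequent development.

At labelling, could sticky secondaries or autofluorescence pass for puncta? They would have to differ by treatment enough to shift both channels by a quarter. With split preparations, shared staining and routine controls, that is unlikely, and a common background would tend to shrink the difference. At detection, general dimming could push puncta below threshold, but I would then expect the survivors' brightness to shift too. At the last step, dendrites would need to be roughly a third longer to dilute an unchanged number of puncta, which seems unlikely but is easily measured.

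My best explanation is a real reduction in excitatory synapse density, probably through reduced formation or stabilisation, with normal marker content at the remaining sites and no substantial neuron loss. I would first count apposed synaptophysin and PSD-95 puncta in the existing images, alongside dendrite length, to confirm that paired contacts fall. The first new experiment should be miniature EPSC recording, where I expect lower frequency with little change in amplitude.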